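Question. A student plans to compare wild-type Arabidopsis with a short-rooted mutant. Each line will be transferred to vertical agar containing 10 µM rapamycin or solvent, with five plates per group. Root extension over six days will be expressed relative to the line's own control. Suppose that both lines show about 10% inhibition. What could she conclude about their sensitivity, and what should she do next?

Model answer. The mutant's shorter roots are the obvious concern, but comparing each line with its own control allows for that.

The weakness is that one number summarises a long period in which the response may change. Early differences get buried when a system goes on growing after they have peaked. In pooled stem cell screens, the most potent differentiation factors act within a day, but their cells are then outgrown, so a late harvest underrates them.

Here, early inhibition may be swamped by later root growth. On solid medium, wild-type roots can escape 10 µM rapamycin within one or two days, possibly because it precipitates. A 10% total could mean 10% inhibition throughout, about 30% for two days, or about 60% for one. She could conclude only that the six-day deficits are similar. Calling the lines equally and weakly sensitive might discard a real phenotype.

She should mark the tips at transfer and every 24 hours, then divide each day's mean growth on rapamycin by the same line's solvent growth for that day. Plotting these ratios should reveal any recovery. She should then choose a common window while the drug still acts, probably the first two days, and test the line-by-treatment interaction on log growth within it, accounting for plate.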